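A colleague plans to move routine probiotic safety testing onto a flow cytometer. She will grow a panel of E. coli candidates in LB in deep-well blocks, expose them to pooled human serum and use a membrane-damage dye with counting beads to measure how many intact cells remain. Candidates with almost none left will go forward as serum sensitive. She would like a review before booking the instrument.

Most people would first validate the dye against plate counts, but both could agree and still miss resistance, because the cells all come from LB. By colony count, human serum kills LB-grown Nissle 1917, whereas Nissle grown in M9 glucose multiplies, and uncultured cells from mono-colonized mouse feces resist. She should also grow every candidate for 24 hours in M9 with 0.5% glucose and 1 mM thiamine, and confirm that Nissle's reversal shows on the cytometer. Any candidate that survives after either medium should be held back as potentially serum resistant.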